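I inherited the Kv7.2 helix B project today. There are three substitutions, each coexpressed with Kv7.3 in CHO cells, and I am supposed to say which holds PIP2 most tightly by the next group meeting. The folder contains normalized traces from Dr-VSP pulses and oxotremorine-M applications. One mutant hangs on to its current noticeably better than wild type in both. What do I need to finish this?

A channel that loses current slowly can still be short of PIP2 at rest. Sluggish lipid exchange could protect it in both assays, so my apparent winner might belong last. I need the raw pA/pF at +40 mV, plus matched transfections with PIP5K to raise PIP2. For each construct, I'll divide mean density with the kinase by mean density without. If this mutant reaches the surface normally, starts low and climbs to wild-type levels, its larger ratio means it apparently needs more lipid. Decay gets its own column. Such reversals have little precedent, so I'd confirm with diC8-PIP2 curves.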